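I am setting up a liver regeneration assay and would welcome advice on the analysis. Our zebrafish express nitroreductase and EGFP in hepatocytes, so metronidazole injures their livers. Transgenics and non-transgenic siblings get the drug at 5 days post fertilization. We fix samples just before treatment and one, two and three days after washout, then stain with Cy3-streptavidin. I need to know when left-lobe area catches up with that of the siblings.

Measure the injured fish by hepatocyte EGFP and the siblings by Cy3, once your pretreatment samples show that those labels give matching areas. Streptavidin staining relies on endogenous biotin, so damaged or newly formed hepatocytes might stain poorly. Only the transgenics would be undermeasured, making recovery look late. Such loss occurs with UHRF1 overexpression, but you will need to see whether it follows your injury.

1. Skip peroxide bleaching and confirm that EGFP withstands processing, or detect it with an antibody.
2. Draw independent green and red outlines of each pretreatment transgenic lobe, leaving out gut and yolk.
3. Average ln(green area / red area) and exponentiate. Accept the substitution if the confidence limits sit near one, compared with the deficit you need to detect, and the ratio does not drift with size. Otherwise, use histology.
4. Capture both channels throughout recovery. Score green tissue without red as its own phenotype, provided siblings in that batch stain normally.
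5. Section a few recovering livers, because immature or dedifferentiated tissue may also lack EGFP.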